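Dear Mara,

A plant microscopist would naturally assume that one wash buffer serves every antibody. Yet the salty buffer that suits one family of cell wall antibodies can leave others labelling faintly, probably because salt loosens their grip. An abundant wall sugar then looks scarce.

Physiologists make a similar assumption when they use sorbitol to adjust the osmolarity around lymph vessels. Sorbitol itself slows the vessels' contractions, possibly through its metabolism, so even the control is depressed. Both groups have counted a major ingredient as scenery. Now consider your plan.

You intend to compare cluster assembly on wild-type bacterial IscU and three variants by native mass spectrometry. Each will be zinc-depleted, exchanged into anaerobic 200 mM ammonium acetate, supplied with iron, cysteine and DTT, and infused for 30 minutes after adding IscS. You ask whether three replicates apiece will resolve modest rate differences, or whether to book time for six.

Every one of those runs shares one concentrated additive. At such an excess, slight chemical effects grow large, and repetition merely reproduces them. Your acetate stands where the wash salt and sorbitol stood, and it inhibits IscS-driven assembly, although the mechanism is unsettled. If sulfur delivery becomes the bottleneck, good and poor variants may all wait on it equally. Six replicates could give you a very precise tie.

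So spend your first day at the spectrophotometer. Move both proteins into deoxygenated 200 mM ammonium formate, pH 8.0, using 10 µM IscU and 0.2 µM IscS. As with the physiologists' replacement for sorbitol, the substitute needs validating, because formate also slows assembly somewhat. Record anaerobic initial slopes at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, and check that the variants rank alike. Then use the differences and scatter from a formate infusion pilot to choose your replicate number, and report the rates as comparisons within formate.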